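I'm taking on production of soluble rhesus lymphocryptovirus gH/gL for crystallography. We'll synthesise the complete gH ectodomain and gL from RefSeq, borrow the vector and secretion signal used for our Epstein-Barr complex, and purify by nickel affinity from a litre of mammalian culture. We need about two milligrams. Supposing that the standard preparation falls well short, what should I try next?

I could change the temperature, leader or culture volume, but all those trials would keep the same amino acid sequence, accepted from one record. When the specification itself is wrong, optimising production just makes the wrong thing under new conditions. A perfect match between plasmid and order wouldn't tell me otherwise.

My ectodomain includes the region around residue 614, where RefSeq gH has what is probably an assembly error. It adds a residue, alters its neighbours and eliminates a cysteine without interrupting the reading frame. That severely impairs gH expression, and I'd suspect the same for a soluble form. I could spend months scaling up, or abandon a tractable protein, while reassured by its resemblance to Epstein-Barr gH.

My first move, ideally before ordering anything, is to compare the reference residue by residue with the independent long-read genome and several homologues. I'll build the resequenced version, then test both at small scale with identical vector, tag and gL, beside the Epstein-Barr complex. If replacing only that segment restores yield, it explains the shortfall. If it doesn't, I'll turn to transfection, gL expression and solubility.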